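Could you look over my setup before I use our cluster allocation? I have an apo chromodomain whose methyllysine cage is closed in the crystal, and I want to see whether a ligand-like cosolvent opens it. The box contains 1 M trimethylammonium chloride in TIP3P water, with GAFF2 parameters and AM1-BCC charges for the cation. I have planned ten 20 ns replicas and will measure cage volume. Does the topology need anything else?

Most people would run the standard topology as it is, and that is right here. Extra care is needed with aromatic probes near 1 M, which can π-stack and mix unevenly even when charged. Those may need a repulsive dummy atom at each ring centre. Trimethylammonium has no aromatic ring, so it cannot π-stack.

Launch your replicas unchanged and discard the initial mixing period. Cluster the remaining frames on cage side-chain RMSD, and measure volumes in the minor clusters too, since closed states usually dominate.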